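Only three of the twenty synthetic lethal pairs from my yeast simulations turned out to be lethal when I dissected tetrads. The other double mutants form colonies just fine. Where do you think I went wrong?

You may have done nothing wrong. Yeast models predict genetic interactions much less well than single gene essentiality, so three in twenty is plausible. I'd consider these causes, in order:

1. The simulated medium doesn't match your plates. Models usually default to minimal glucose medium, whereas YPD supplies nutrients that rescue many biosynthetic defects. Rerun with those uptakes open and your strain's auxotrophies included.
2. The model lacks a bypass. Look in SGD for paralogues, alternative enzymes and transporters, then correct the gene rules or add the reactions.
3. The biomass equation demands something dispensable. Test which precursor each double mutant can't make, and remove requirements such as glycogen or trehalose that cells can live without.
4. Your cutoff counts slow growth as death. Inspect the raw growth rates and solver statuses, and use a threshold of about 1% of wild type.

If you used MOMA, lethality can also depend on the arbitrary scaling of reaction coefficients, which changes what each rerouting costs. Recheck the pairs with plain FBA or by minimising changes in metabolite turnover (MiMBl), both of which are independent of scaling.

The quickest test is to rerun all twenty pairs in simulated YPD while replica plating the viable doubles onto minimal medium with only the required supplements, alongside the parent and single mutants. Pairs that die there were correctly predicted for that medium.

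For those that still grow, confirm both deletions and the absence of wild type copies by PCR, then measure growth curves. A double mutant whose fitness is below the product of the singles is still a real negative interaction.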